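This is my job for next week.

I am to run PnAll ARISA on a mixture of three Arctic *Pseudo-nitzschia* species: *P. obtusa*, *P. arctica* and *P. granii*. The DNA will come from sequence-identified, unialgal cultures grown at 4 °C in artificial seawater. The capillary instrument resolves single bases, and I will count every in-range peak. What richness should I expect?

The obvious worry is that 178 and 180 bp will merge, but single-base resolution separates them.

I am trusting one marker to define a group, which fails when something else present carries it. Ly6G antibody, aimed at mouse neutrophils, can also reduce eosinophils in allergic lungs, probably because they share its target. Similarly, PnAll amplifies *Fragilariopsis oceanica* at 190 bp in Arctic field samples, adding a false species, and may pick up other genera.

But that requires another alga's DNA in the tube. These cultures each contain one identified alga, so their Arctic origin is irrelevant. I'll size the products as usual, count the peaks, and divide by total signal. I expect three species, at 147, 178 and 180 bp.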